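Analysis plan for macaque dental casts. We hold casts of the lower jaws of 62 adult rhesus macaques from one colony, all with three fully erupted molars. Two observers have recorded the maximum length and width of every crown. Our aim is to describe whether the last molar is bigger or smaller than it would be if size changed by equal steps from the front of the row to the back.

Crown length and crown area (length × width) will be joint primary outcomes, taken from identical casts. Widths can follow a different trend from lengths, so a tooth may be oversized on one outcome and undersized on the other, and neither has proven superior. For each outcome, we will compute every monkey's D = (M3 − 2M2 + M1)/M1 and bootstrap a 95% interval for the mean. Directions will be reported separately, with positive values meaning larger than predicted. An unqualified "larger" or "smaller" will require both intervals to lie on the same side of zero.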